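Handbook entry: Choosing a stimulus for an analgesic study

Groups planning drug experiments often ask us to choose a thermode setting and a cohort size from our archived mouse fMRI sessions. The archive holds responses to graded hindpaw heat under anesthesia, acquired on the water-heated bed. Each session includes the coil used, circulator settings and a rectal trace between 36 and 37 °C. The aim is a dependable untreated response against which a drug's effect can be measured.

These data arise while an operator adjusts the water to hold rectal temperature. The mouse loses heat nearly everywhere but is warmed through a small patch, so approximately:

contact − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

That patch can reach 44–47 °C, above the nociceptor threshold of roughly 40–42 °C. Ongoing noxious heat may dampen paw responses through diffuse noxious inhibitory control, and an analgesic could act on both inputs. Settle this before using archived effect sizes.

1. Calibrate thin fiber-optic probes, including in the magnet, because some read almost 5 °C low at high field.
2. Restore the original bed, coil and water settings, because the excess depends strongly on the surroundings.
3. Once a mouse is stable in the bore, measure the skin–bed interface over the pipes. This is the most important reading. Add mid-trunk and front contacts, back, scalp and air. List each separately, since averages conceal hot spots.
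4. If any contact exceeds about 39 °C, warm the enclosure. Preferably use a grid in a chamber with separately heated floor and shell, with air near 36 °C. Merely lowering the water temperature would chill the animal.
5. Verify that rectal, dorsal and ventral readings remain within about 0.5 °C of target, which shows that warming is even.
6. Compare them with the skin temperature under the thermode, which may fall a couple of degrees short of its setting.
7. If the old setup cannot be rebuilt, state that skin temperature was unmeasured and flag the possible confound. Comparable beds give about 35 °C dorsally and ventral hot spots of 40–47 °C, with conventional designs highest.
8. If warming changes, choose the stimulus and cohort size from a fresh pilot, since larger responses are not guaranteed.

These ranges rest on limited evidence, and receptors may be cooler than the interface, so favor your own measurements.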